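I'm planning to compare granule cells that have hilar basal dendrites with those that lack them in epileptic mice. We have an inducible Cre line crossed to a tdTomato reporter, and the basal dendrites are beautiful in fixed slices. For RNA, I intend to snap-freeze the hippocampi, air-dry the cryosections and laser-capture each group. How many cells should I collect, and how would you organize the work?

Aim for 100–300 somata per sample, at roughly 2–3 pg of RNA apiece. Your bigger obstacle is seeing them. Your fixed slices hold tdTomato in place, but expect it to escape from thawed, air-dried tissue.

Cross your driver to a ChR2-YFP or eNpHR3.0-YFP line. Because the YFP is joined to a protein that spans the membrane repeatedly, dendrites stay outlined after processing. Titrate induction toward 10% labeling, and consider whether the opsin could influence your transcripts.

Cut at 10–12 µm, air-dry five minutes, and dip in 75%, 95% and 100% ethanol (30 seconds each), then xylene (one minute). Score dendrites at 40×, capture straight away, lyse within the hour and amplify before qPCR. Separating such similar cells this way is untested, and thin sections can cut off a basal dendrite, so try your scoring on one unfixed brain first.

Keep the tdTomato mice for questions requiring somata alone. For those, pilot embedding fresh without prior snap-freezing, and leave sections frozen until a fast ethanol and xylene series. Whether dendrites survive that treatment is unknown.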